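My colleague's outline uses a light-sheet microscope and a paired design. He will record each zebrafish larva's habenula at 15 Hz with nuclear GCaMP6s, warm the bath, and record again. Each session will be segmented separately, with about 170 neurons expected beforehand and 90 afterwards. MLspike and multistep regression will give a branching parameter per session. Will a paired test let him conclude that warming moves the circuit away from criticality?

Each value in this design comes from one fixed set of segmented cells, whose inferred spikes are added up in frames about 67 ms long. Summing a small, fixed sample into slow frames can depress m in a simulated lattice, and is probably why habenular estimates decrease when neurons are omitted. Pairing controls for the animal, but the second session still has about half the cells. A significant drop would not by itself establish an effect of warming.

He should build a curve for each session by drawing many random sets of neurons at several sizes, refitting m, and averaging at each size. Curves that are level from 90 to 170 clear the paired test as written.

Curves that go on rising make the values possible lower bounds. His first move then should be an extra paired test with both sessions reduced to the largest practical common count, averaged over draws and repeated at other counts. Because this sacrifices cells and may not remove all bias, he should report both analyses, and interpret the drop only if it survives.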